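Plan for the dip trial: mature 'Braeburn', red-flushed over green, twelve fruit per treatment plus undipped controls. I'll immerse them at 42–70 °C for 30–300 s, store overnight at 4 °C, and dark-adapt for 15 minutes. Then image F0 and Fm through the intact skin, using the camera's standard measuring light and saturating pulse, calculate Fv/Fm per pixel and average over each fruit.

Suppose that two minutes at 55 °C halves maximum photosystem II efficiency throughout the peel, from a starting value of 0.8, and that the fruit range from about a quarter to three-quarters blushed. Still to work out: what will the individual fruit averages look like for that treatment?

Half of 0.8 is 0.4, so the question is whether blush shifts the measured value. Anthocyanin absorbs some of the excitation light, especially blue and green, so red patches may look dimmer in both F0 and Fm. But Fv/Fm is 1 − F0/Fm, and the same screen sits over both readings. If a patch passes half the signal, F0 and Fm of 300 and 500 become 150 and 250, and both pairs give 0.4.

Screening would matter only if the pulse no longer saturated or the signal sank into background. Apple peel normally gives ample fluorescence, a standard pulse has intensity to spare in dark-adapted tissue, and anthocyanin absorbs little of the red and far-red emission. Red pixels may just be slightly noisier, which averages out over a fruit.

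Since the injury is uniform and the ratio is calculated per pixel, the proportion of blush drops out. All twelve fruit should average close to 0.4, against about 0.8 for controls, with modest scatter and no appreciable trend from quarter-blushed to three-quarters-blushed apples.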